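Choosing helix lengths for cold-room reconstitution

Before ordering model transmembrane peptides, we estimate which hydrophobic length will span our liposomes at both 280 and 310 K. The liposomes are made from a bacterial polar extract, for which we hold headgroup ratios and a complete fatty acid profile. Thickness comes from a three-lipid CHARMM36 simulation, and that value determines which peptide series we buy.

1. Total the saturated, unsaturated and cyclopropanated chains across the entire profile. Keeping only dominant native lipids can over-order the cold bilayer, inflating thickness and favoring overly long peptides.
2. Fit these totals and the headgroups simultaneously using Σxᵢnᵢ/ΣxᵢNᵢ (x is mole fraction, n is chains in the class, and N is chains per lipid). This matters most, since surplus saturation invites gelling.
3. Substitute oleoyl Δ9 for native 18:1 Δ11, because its central kink makes up for omitted minor chains.
4. Work from 72% POPE, 23% PG with two cy17:0 cis-9,10 chains, and 5% cardiolipin with one such chain, one oleoyl and two palmitoyls. The PG deliberately carries nothing saturated.
5. Before ordering, compare area, thickness and trans fraction with an unreduced model at several temperatures, including microsecond replicates at 280 K. Reports on this approach disagree, so confirm values and slopes. Allow about 0.02 nm of extra thickness when cold.
6. Use the unreduced model to ask which lipids gather around a helix, since the correction covers only bulk structure.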